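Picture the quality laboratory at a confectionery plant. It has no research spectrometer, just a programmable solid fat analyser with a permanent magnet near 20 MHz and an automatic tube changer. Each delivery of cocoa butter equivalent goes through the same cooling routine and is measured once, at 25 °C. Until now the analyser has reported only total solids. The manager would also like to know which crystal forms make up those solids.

You might export the free induction decay and give each phase one curve. But real β/β′ crystals seem too varied for one damped sinc, and the leftover signal lands in the α Gaussian. A fifth of your signal can become α that isn't there.

So reprogram the analyser to collect 100 microseconds of decay and then CPMG echoes through the liquid tail. Now build a library of fixed shapes.

Keep α on a short leash, with twenty Gaussians, exp[−½(t/T)²], evenly covering 11 to 13 microseconds. Be generous with β/β′. Give it forty curves exp[−½(Bt)²]·sin(At)/(At), with A evenly covering 0.145 to 0.190 radians per microsecond, and also a hundred log-spaced exponentials between 17 and 45 microseconds. Semisolid gets a hundred more, from 50 microseconds to 2 milliseconds, and liquid a hundred from there to 1.2 seconds. Set B once by fitting well-tempered fat, and expect around 0.063 per microsecond.

Run non-negative least squares, add up each class, and divide by the total. Remember that these are approximate fractions, with β and β′ lumped together. The ranges were developed for cocoa butter itself, so check your substitute against diffraction.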